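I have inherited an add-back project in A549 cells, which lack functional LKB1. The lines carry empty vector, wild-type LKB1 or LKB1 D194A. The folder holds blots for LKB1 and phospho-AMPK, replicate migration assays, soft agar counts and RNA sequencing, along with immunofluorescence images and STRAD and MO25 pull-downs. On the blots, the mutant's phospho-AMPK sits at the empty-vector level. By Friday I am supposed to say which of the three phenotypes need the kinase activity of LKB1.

The usual approach is to call whatever the catalytic mutant rescues kinase-independent, and its flaw is that some such mutants still work a little. K78I is the one that would worry me. It reportedly has about a tenth of normal activity, and it can bring back near-normal transcription and anti-PD-1 sensitivity while looking null for tumor growth. A low activity requirement then passes for scaffolding.

These cells carry D194A, though. It lacks the aspartate that binds magnesium, and it is the inactive allele I would have asked for. The phospho-AMPK blot agrees. I can read the experiment in the ordinary way with the lines I have.

First, I will quantify the LKB1 bands to confirm that mutant and wild type are present in similar amounts, since a shortage of protein could explain a failed rescue.

Second, I will establish that wild type differs clearly from empty vector in each assay. For the sequencing, I will keep the genes that wild type clearly changes and work with their log expression.

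Third, I will calculate (D194A − empty vector)/(wild type − empty vector) separately for migration, colony formation and transcription, and show the spread among replicates. These numbers tell me how much of each phenotype returns.

Fourth, I will make the calls. A value near one supports kinase independence, and a value near zero points to a need for catalysis. I will report anything clearly between them as partial rescue.

Fifth, wherever rescue fails, I will go through the images and pull-downs. The mutant should sit where wild type does and bind STRAD and MO25, because a structurally damaged protein could lose its scaffolding role too.

Friday's report will be one table giving each phenotype, its rescue fraction and whether it appears to require kinase activity.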